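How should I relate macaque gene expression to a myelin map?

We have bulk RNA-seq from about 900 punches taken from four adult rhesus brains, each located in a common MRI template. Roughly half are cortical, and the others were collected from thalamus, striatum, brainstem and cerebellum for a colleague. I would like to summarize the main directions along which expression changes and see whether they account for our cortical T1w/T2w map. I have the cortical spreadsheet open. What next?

Ask your colleague for the other spreadsheet. Cortical punches resemble one another, so on their own they give a weak view of directional trends. Those trends may continue through the entire brain, where large differences between structures make them easier to estimate.

Correct for animal across all structures at once, since normalizing within structures would remove those differences. Run partial least squares (PLS) with centered expression as X and standardized (|x|, y, z) as Y. Pick the number of components by cross-validated coordinate prediction, checking on a withheld animal too. Refit on every punch and calculate T = XR, where R is the fitted rotation matrix.

Now take the cortical rows of T. Interpolate them onto the surface, average scores and T1w/T2w in the same parcels, and regress T1w/T2w on the scores jointly. Test against spun maps and a regression on coordinates alone.

Support for the gain is limited to one human atlas, and extra samples may account for some of it. For your macaques, also fit PLS to cortex alone and bootstrap the difference in R².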